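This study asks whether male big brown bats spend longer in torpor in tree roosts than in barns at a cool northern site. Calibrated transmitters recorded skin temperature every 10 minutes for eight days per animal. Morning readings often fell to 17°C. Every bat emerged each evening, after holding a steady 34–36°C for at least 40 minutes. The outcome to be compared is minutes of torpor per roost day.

We will use pre-emergence skin temperature as each animal's normal reference. That choice undercounts torpor when bats still read cold at departure, because the cutoff sinks with the reference. Such records can call for an upper percentile of all readings. Here, every departure follows a sustained warm plateau, so the usual reference is sound.

For each bat, we will average the plateau readings and subtract 3°C, giving cutoffs of 31–33°C. A bout will require at least two consecutive readings below the cutoff. Roost days will extend from final return to the next emergence, and those lacking more than 60 minutes of data will be excluded.

Daily bout totals will be compared between roost types in a mixed model with bat identity as a random effect. Daily minimum skin temperature will be a secondary outcome. Because the margin is a convention and skin only approximates core temperature, we will repeat the comparison with margins of 2°C and 4°C and report whether the conclusion changes.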